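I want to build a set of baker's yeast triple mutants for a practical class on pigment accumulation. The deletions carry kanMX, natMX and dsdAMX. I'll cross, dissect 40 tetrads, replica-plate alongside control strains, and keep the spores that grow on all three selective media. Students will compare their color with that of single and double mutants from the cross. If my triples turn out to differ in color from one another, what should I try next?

Start with the grounds for calling them identical. They will have passed the same growth tests, which is weaker than being shown to carry the same alleles. Whenever membership of a group rests on an imperfect screen, apparent variation within it may simply come from intruders.

Here, a double mutant that happened to pass on D-serine would enter your collection as a triple. You might then hunt for a nonexistent modifier, or give students the wrong strain. A true triple that grew poorly could equally end up among your doubles.

I'd check the dsdAMX locus before making another cross. Its plate calls can be mistaken much more often than those for antibiotic markers. That rests on little evidence and has no known mechanism, so I can't offer a change of medium that is sure to fix it. Controls that grow as expected don't represent every progeny background, and sensible overall ratios can hide errors.

Test every strain destined for the class, including the singles and doubles. Use colony PCR with a primer beside the locus, another within the cassette and a third within the native gene, arranged to give two different product sizes. Include both parents and a water control. Restreak anything giving both bands and check its ploidy. Spot-check the two antibiotic loci as well, then relabel the stocks from the confirmed results and compare their colors again.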